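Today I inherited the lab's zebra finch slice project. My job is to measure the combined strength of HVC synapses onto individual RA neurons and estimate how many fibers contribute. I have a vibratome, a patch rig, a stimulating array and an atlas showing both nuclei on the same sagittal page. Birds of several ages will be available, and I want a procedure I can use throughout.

Both measurements depend on how many axons remain unbroken between my electrode and the cell, so the cut deserves most of my attention. The atlas page tells me where the pathway starts and ends, but its middle need not stay in that plane. A straight parasagittal slice could respond perfectly well while missing inputs that an oblique one would retain.

I will therefore build a platform sloping at about 26°. After separating the hemispheres, I will glue their midline faces onto it with the dorsal edges pointing downhill, and take 300 µm sections. I want the one with the most arriving fibers and the widest RA, more than 600 µm across.

The array will go about 1 mm dorsal to RA, where I can switch pairs to find the strongest response without disturbing my recording. I will work at −70 mV with fast inhibition blocked. Successful trials at a setting that fails 25–75% of the time will give me the single-fiber current. I will trust a maximum only when three times the stimulus produces no more current.

Since 26° is a rule of thumb with slender support, my first birds will have one side cut level and the other sloped, with everything else identical. If the maxima rise while single-fiber sizes hold steady, I have saved more inputs. Otherwise I will make sure I have not reversed the slope, then explore angles on either side. Once I choose, every age gets the same cut, or I could mistake slicing damage for pruning.

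For each cell, my count will be its maximum divided by the mean single-fiber current at that age. As a check, I will average the within-cell ratios of single-fiber to maximal current and take the reciprocal. Both estimates assume linear summation, and even my best slices will give only lower bounds.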